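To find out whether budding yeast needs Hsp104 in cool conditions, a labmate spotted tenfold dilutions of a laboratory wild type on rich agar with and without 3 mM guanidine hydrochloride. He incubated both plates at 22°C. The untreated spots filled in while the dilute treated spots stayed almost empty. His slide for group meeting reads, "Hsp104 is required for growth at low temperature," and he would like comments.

That headline would credit Hsp104 with what may be a separate toxicity of guanidine. The reputation of 3 mM as harmless comes from work at 30°C. Around 22°C, it can block wild-type colonies, most visibly in dilute spots. Sterol synthesis may be involved, but the mechanism is unproven.

The decisive check is to spot an HSP104 deletion beside its parent at 22°C without drug. If the deletion grows normally, loss of Hsp104 cannot explain the empty spots.

To keep using the inhibitor, he must establish a dose locally, because the limited plate evidence supplies none. He should repeat his dilutions at 22°C on 0, 0.5, 1, 2 and 3 mM, with duplicate plates at 30°C to check the medium. After scoring them together, he should leave them longer for slow colonies. The strongest dose that reliably allows isolated colonies then needs an activity test: passage a prion reporter on it and score curing off drug against untreated cells.

For now, the slide should read, "Guanidine inhibits growth at 22°C."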